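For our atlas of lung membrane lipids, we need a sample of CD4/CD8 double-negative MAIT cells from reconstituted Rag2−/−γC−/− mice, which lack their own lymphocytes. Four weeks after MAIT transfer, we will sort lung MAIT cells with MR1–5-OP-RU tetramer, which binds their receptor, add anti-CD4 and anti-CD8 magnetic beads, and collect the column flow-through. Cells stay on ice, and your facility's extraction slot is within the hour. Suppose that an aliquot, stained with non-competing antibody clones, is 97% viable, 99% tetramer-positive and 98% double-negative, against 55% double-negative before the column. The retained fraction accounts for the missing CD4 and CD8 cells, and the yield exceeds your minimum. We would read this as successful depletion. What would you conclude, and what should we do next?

Reading this as successful depletion depends on the unstained cells really lacking surface CD4 and CD8. The strongest alternative is that positive cells passed through the column with their markers hidden by the depletion antibodies. However, the aliquot was stained with non-competing clones, and the missing CD4 and CD8 cells were recovered in the retained fraction. Masking would have left that fraction short, so this explanation fails.

Internalisation of the coreceptors after tetramer or bead binding could also create apparent double-negatives. It is strongly suppressed on ice, and it conflicts with the same cell accounting. Selective death is no more persuasive, given 97% viability and the recovery of the positive cells.

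Another possibility is that the flow-through is double-negative because it contains cells other than MAIT cells. The hosts supply no lymphocytes, although they do have lung myeloid and stromal cells. A sorted population that remains 99% tetramer-positive after the column leaves little room for those. Nor is the starting figure suspicious, since mouse lung MAIT cells are known to include a large double-negative subset.

The remaining question is whether isolation has changed the lipids. The tetramer carries an activating ligand, so receptor signalling is possible in principle. Substantial membrane remodelling, however, needs enzyme activity and time, and these cells stay cold and will be extracted within the hour. Small changes in short-lived signalling lipids cannot be excluded, but they are unlikely to matter for an atlas of membrane composition. The wanted cells are also the ones that did not bind the depletion beads, so appreciable bead carryover is improbable.

A second column or another sort could remove at most the remaining 2% of coreceptor-positive cells, while losing material and putting the slot at risk. With yield already above the minimum, there is no reason to collect more either.

The depletion can be accepted with high confidence. The flow-through should go to the scheduled lipid extraction as planned, as the double-negative lung MAIT sample from these reconstituted mice.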